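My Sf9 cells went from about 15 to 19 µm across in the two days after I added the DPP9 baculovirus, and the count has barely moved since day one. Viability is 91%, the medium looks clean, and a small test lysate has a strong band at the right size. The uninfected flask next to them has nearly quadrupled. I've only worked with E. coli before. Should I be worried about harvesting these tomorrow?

No, this is just what a good infection looks like, and I'd harvest tomorrow as planned. Baculovirus stops Sf9 cells dividing and makes them swell, so a flat count and a 4 µm gain in diameter mean that most of them are infected. Your control flask shows that the cells and medium are fine, and you already have a band at the right size.

Expect viability to fall overnight. Around 75 to 90% is a good harvest window, so check in the morning and collect promptly if it is nearing 70%, since dying cells release proteases. If you haven't already, run uninfected cells beside the cleared lysate to confirm that your band is new and soluble.

Spin at 500 to 1,000 g for 10 to 15 minutes, as these cells are much more fragile than E. coli. Rinse gently in cold PBS, flash freeze the pellets and store them at −80 °C, with a small one set aside for a trial purification.

For lysis, a Dounce or brief sonication is enough, with no lysozyme. Try 25 mM HEPES pH 7.5, 150 mM NaCl and 1 mM TCEP, plus a nuclease. DPP9 is a serine peptidase, so if you need it active, leave out AEBSF and PMSF, check what your inhibitor cocktail contains, and work cold and quickly.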